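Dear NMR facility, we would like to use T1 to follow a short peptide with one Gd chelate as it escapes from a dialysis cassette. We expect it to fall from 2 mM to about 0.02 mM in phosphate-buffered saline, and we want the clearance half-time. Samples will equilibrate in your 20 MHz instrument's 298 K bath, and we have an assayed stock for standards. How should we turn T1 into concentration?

Dear colleagues, temperature drift is the usual concern in a long T1 experiment, but the bath takes care of it.

Think instead about using one conversion factor across a hundredfold change. Whatever an analysis holds fixed, rightly or wrongly, the remaining unknowns must accommodate. Biologists dating an evolutionary tree meet this when they lock in a misplaced root: the branch durations are forced into conflict with the mutations counted along them.

Your fixed quantity would be relaxivity, and your unknowns the concentrations. Even a short peptide chelate can have twice the r1 at 2 mM that it has at 0.02 mM, probably because it self-associates. If yours does, a slope dominated by strong standards would make late samples read too low, and clearance would look too fast.

Please prepare standards at 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd in your saline. Replicate the blank and the weakest standards, where small rate errors matter most. For each, subtract the blank's 1/T1 and divide by concentration to obtain r1. Use a single factor only if these values agree within error. Otherwise, read every dialysis sample from the measured curve of rate against concentration before fitting the half-time.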